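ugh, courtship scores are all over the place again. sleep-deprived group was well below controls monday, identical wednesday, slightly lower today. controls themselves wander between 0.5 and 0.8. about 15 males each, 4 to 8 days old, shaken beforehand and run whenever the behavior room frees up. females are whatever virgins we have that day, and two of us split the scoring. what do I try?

My bet is that timing and female variation are swamping the effect, especially with only 15 males. One night's shaking can leave courtship intact at lights-on, while longer or later shaking reduces it, so check each day's times.

1. Book a fixed slot. I'd shake for 16 hours, from lights-off until four hours after lights-on. Test about 30 minutes later and interleave the groups, since waiting lets deprived males catch up on sleep.
2. Use 4 to 5 day old virgin females of one genotype, and 5 day old males isolated since eclosion. Avoid CO2 on test day.
3. Both score the same 15 existing videos blind. If you differ by over about 0.1, agree on definitions and rescore. Do this first, as it needs no flies.
4. Confirm sleep loss in monitors.
5. Run 20 to 30 males per group on three days, analysing day as a block.

If controls still wander, try decapitated females. If they settle and the gap disappears, any effect of that schedule is probably small.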